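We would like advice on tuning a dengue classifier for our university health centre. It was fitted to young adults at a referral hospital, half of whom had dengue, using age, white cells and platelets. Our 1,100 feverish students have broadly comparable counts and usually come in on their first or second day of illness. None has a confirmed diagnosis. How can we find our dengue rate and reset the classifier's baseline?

Your students present early, when platelets have often barely fallen, so their dengue probably looks different from referred dengue. Expectation-maximisation would misread that difference as a change in prevalence, while averaging predictions would drift towards the hospital's 50%.

Establish the rate π by testing consecutive eligible students with an assay suited to early illness, such as RT-PCR, irrespective of score. Around 200 gives a 95% margin of seven percentage points. Since training odds were even, add ln[π/(1 − π)] to the intercept. If fresh confirmed patients still show miscalibration, refit both intercept and slope.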